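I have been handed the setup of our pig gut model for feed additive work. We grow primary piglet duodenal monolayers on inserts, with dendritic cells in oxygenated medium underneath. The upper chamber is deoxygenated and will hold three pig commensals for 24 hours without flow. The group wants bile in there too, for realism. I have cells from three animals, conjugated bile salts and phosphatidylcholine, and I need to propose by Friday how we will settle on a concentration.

My first thought is to find the most bile that sterile cells tolerate and add bacteria afterwards. But that assumes the harms add up. Under apical hypoxia, fasted-level bile alone can kill a monolayer. In static medium, commensals alone can overgrow and break it. Together they can leave it intact, so a sterile screen could discard the very dose I need.

I will therefore titrate with everything present.

1. My first plate gets dendritic cells, the intended inoculum and the final oxygen conditions.
2. I will run replicates at 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, with and without bacteria. Sterile 0 and 4 mM wells in air will show what oxygen changes.
3. At 24 hours I will do live/dead staining and measure Lucifer Yellow permeability, which is basal volume × basal concentration / (area × time × apical concentration). Brightfield and actin staining can make a dead sheet look fine.
4. I will measure basal cytokines, and each strain by viability qPCR. In damaged wells I must check that the inoculum took, since otherwise the bile acted unopposed.
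5. I will judge combined wells against hypoxic wells with neither addition, setting margins from replicate scatter. Bile-only and bacteria-only wells are allowed to fail.
6. I will take the passing dose nearest the fasted level, provisionally the human figure of about 4 mM. Losing a bile-sensitive strain only matters if we need it. I won't halve the dose untested, because that may permit overgrowth.

The evidence for this protection is narrow and its mechanism is unresolved, so I need to see it in each animal's cells with our own strains. If those strains deconjugate bile strongly, the answer may differ. I also shouldn't expect protection at around 12 mM.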